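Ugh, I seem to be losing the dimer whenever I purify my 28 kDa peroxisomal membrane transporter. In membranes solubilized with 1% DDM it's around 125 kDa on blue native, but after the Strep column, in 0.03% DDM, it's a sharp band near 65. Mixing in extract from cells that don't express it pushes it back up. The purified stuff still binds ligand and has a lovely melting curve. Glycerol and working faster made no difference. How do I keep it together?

My bet is that it's a monomer throughout. On blue native, a small membrane protein carries detergent, lipid and Coomassie, so 65 kDa is reasonable for a 28 kDa transporter. Crude extract supplies extra lipid that enlarges the micelle, and the column washes it away. That would explain why extract with no transporter restores the shift, and why the purified protein behaves so well.

The effect varies with the protein and gel system, so check under matched conditions. Run purified protein in 0.03% DDM, in 1% DDM, and in 1% DDM with roughly 0.1, 0.5 and 2 mg/mL phospholipid, ideally a protein-free lipid extract of your cells. Keep the dye constant and run solubilized membranes alongside. If lipid or detergent alone moves it toward 125, especially gradually, the micelle is the likely explanation. If only whole extract works, consider a partner protein and look for it by pulldown and mass spectrometry.

A lipid-dependent dimer is less likely, but you can test it by coexpressing two differently tagged versions and seeing whether they copurify under conditions giving the 125 band. Crosslinking in intact membranes is a useful backup. If those support a dimer, keep about 0.05 mg/mL lipid in your buffers or move into nanodiscs.

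Otherwise, keep your prep as it is. For a reportable mass, use SEC-MALS with conjugate analysis, which separates protein from detergent.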